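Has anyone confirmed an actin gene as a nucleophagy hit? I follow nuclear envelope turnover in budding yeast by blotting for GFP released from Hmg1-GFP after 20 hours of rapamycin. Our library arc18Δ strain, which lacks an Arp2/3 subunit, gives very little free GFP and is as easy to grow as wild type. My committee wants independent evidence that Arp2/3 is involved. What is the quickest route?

Most people would make a new knockout and rerun the 20-hour blot, but you may well end up blotting dead cells. An Arp2/3 mutant should be sick, and yours may have picked up a suppressor that restores growth while leaving the turnover defect. Severe actin-patch defects, including fresh end3Δ, tolerate prolonged rapamycin badly whichever cargo you follow. Harvesting more cells leaves that problem untouched.

I can't give you a dead fraction for arc18Δ, so measure it in fresh transformants early and late in treatment. Also plate them alongside the library copy and parent at permissive and high temperatures. Heat sensitivity confined to the new strains points to suppression.

Build the main experiment around brief inhibition. Apply 250 µM CK-666 or vehicle for 90 minutes, confirm that patch function is disrupted, then add 200 ng/mL rapamycin. Read out at zero and three hours, since the inhibitor can kill overnight too. For ER-phagy, one scores Atg11 puncta that overlap Atg40. Your counterpart would be Atg39, but first verify that its overlap rises in wild type. Overlap does not establish degradation, so reserve the long blot for milder pathway mutants, and use Pho8Δ60 to exclude general autophagy failure.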